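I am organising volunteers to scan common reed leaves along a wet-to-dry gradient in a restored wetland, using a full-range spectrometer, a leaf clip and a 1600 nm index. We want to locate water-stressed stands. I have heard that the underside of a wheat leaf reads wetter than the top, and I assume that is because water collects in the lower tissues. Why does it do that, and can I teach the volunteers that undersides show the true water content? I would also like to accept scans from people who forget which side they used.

The effect is real in green durum wheat flag leaves during grain filling, but I would not teach that explanation. The lower face reflects less near 1600 nm and, in irrigated plants, more in the near-infrared. Both raise (NIR − R1600)/(NIR + R1600), where NIR and R1600 are those reflectances. Yet it is the upper face that reflects less in the strong water bands near 1400 and 1900 nm, which sits awkwardly with a simply wetter underside. The faces might differ in structure or composition, and uneven water may play some part, but these readings do not settle the cause. Nor do they make either face the true one.

Here is how I would run your survey.

1. Show volunteers how to recognise the upper face where the blade leaves the sheath. Have them scan that face at a consistent leaf position and record it every time. Otherwise, one person's habit could put a false dry patch on your map.

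2. Before the survey, scan both faces of about 20 leaves from your wettest stands and 20 from your driest. Reed could differ from durum in both the size and the direction of the gap.

3. Calculate the index for each spectrum, and fit the PROSPECT 5 model to estimate equivalent water thickness, or water per unit leaf area. In durum, this separates water regimes with no detectable difference between faces.

4. For each measure, compare the mean paired face difference with the wet-to-dry difference. If it is a meaningful fraction, do not mix faces on that measure.

5. If you want absolute water content, check a subset against (fresh mass − dry mass)/area, as matching faces could share the same error.

Map the stands using the upper-face index. Put scans of forgotten orientation into a separate thickness map if thickness passes step 4, and otherwise send a volunteer back to rescan those stands.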